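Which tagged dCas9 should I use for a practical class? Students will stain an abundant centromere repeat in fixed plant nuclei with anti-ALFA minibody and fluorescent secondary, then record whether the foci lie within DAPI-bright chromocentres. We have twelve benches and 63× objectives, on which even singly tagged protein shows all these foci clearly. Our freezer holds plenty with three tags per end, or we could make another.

**Best answer:** This resembles jobs where a probe with few detector-binding sites wastes available signal. That loss changes a conclusion when objects slip below visibility or when their intensity is the measurement.

Your stock probably is dimmer than it could be. Under minibody and secondary, signal grows nearly in step with tag number from three to twelve, so six per end roughly doubles three per end. Short linkers make no measurable difference, and twelve per end gives weaker labelling and more background.

But your students are scoring position, and one tag already reveals every focus. Doubling the brightness wouldn't move any of them into or out of a chromocentre. Use the freezer stock, stain as usual, and overlay the antibody and DAPI images.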